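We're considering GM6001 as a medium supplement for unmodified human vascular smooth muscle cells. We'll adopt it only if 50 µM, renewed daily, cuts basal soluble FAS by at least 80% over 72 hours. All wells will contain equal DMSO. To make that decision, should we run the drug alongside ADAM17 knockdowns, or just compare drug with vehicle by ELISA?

Best answer: Solvent effects would be most people's concern, but your DMSO is matched.

The design does resemble a risky one, in which a compound's failure is taken to mean that its target is irrelevant. That goes wrong because a process can depend on an enzyme and still resist the compound. Multi-day FAS shedding in these cells does just that, for unknown reasons, so assigning it to ADAM17 takes stable knockdown, with a TIMP comparison for support.

Your decision, though, rests entirely on what the supplement achieves. You may well see weak inhibition, and that would be a correct reason to reject it, whichever enzyme is responsible. No knockdown result could change your choice.

Just compare drug with vehicle. Save the medium at each change, total the FAS over 72 hours, normalize to cell number, and apply your 80% threshold across biological replicates.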